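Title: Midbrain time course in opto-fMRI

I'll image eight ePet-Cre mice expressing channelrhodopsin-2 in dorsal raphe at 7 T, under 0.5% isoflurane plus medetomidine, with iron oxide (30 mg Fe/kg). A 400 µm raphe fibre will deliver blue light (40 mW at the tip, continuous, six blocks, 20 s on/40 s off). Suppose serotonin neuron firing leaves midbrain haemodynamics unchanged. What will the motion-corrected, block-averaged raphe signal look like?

The raphe will probably show a stimulus-locked change caused by heating, even though serotonin firing contributes nothing. Expect a signal dip around the fibre tip that builds during the 20 s of light and recovers over tens of seconds.

Delivering 40 mW through a 400 µm fibre gives roughly 320 mW/mm² and 0.8 J per block. Blue light is absorbed within a small volume, so continuous illumination could warm it by a few degrees. Warming lengthens T1, reduces equilibrium magnetisation and shifts the water resonance. Heat and light can also dilate vessels, which further darkens the image when iron oxide is circulating. The dip would thus read as increased blood volume, although its size and even its sign may vary among nearby voxels.

Motion correction won't remove this, and averaging preserves it because it repeats with every block. Use brief pulses, such as 5 ms at 20 Hz, with lower peak power, and confirm that the same light gives a flat trace in opsin-negative mice.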